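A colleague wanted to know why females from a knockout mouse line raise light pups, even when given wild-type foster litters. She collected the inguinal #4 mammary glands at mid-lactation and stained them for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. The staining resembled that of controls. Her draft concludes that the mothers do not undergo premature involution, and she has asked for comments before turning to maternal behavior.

A mouse's five mammary gland pairs can regress independently, while pup weight reflects their combined output. The thoracic #3 glands may be involuting in a mother whose #4 markers are normal. The draft therefore supports only the statement that involution was not detected in #4.

Before moving on, she should analyze both #3 and #4 from every dam, using new animals if necessary. She should record pup deaths and teat use, photograph all five pairs, and weigh both positions separately. Each needs the same four stains, together with measurements of alveolar abundance and nuclei per area. Genotypes should be compared within each position, with dams as replicates.

Alveolar loss with raised pSTAT3, increased cell death and reduced pSTAT5 at either site would overturn her conclusion. She would then need to check whether the pups had abandoned that teat, which itself causes regression. Evidence for this regional pattern is limited, so her line may not show it. If both positions prove normal, maternal behavior becomes a better lead.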